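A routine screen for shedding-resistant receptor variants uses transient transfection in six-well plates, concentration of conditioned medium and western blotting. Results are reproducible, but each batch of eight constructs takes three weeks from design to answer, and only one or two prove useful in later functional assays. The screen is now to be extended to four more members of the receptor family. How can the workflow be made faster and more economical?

The biggest saving is to replace the concentration and western steps with a plate-based reporter assay. Fuse alkaline phosphatase or HiBiT to each receptor's N terminus, after the signal peptide, and transfect HEK293T cells in 96-well plates with about 50 to 100 ng DNA per well, in triplicate. After a day or two, collect fresh medium for one to four hours and express its signal as a fraction of medium plus lysate. Alkaline phosphatase is cheaper to read, while HiBiT is smaller and also allows easy surface measurement on intact cells.

Include wild type, an established resistant variant and a metalloprotease inhibitor such as batimastat on every plate, with PMA stimulation if ADAM17 is relevant. Validate the assay first against a dozen variants already characterized by western.

The low yield of useful variants deserves equal attention, so review why earlier candidates failed. A receptor trapped in the ER looks resistant to shedding, and a parallel surface measurement removes those immediately. If the failures reached the surface but signaled poorly, add an early ligand response assay and favor substitutions that preserve stalk length. Reasonable starting cutoffs are 80% less shedding with at least 70% of wild-type surface expression.

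Much of the three weeks is probably cloning. Build one backbone per receptor with Golden Gate sites flanking the stalk, then insert variants as annealed oligos or short synthetic fragments. Test all four wild types first, since some may barely shed. For those that do, make 12 to 24 variants in one batch, guided by previous successes and distance from the membrane, which often matters more to ADAM proteases than sequence. A swap that protects one family member can leave another's cleavage unchanged, so spread small changes across each stalk to locate its own cleavage region.

Reserve westerns for the best two or three variants per receptor, confirmed without the reporter. Check these for co-immunoprecipitation with any known co-receptor too, since replacing ectodomain sequence can disrupt partner binding and so may weaken function independently of shedding. If tagging disturbs a receptor, an ectodomain ELISA on unconcentrated medium is a good alternative. Pooled screening by cell sorting generally pays only for hundreds of variants.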